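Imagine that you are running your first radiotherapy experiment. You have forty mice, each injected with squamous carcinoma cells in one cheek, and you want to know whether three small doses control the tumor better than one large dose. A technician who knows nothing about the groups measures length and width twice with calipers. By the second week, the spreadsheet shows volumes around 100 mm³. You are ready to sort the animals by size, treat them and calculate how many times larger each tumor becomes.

Before you sort them, think about what sat between those caliper jaws. There was skin, there was muscle, and possibly there was almost no tumor. Your blinded technician measured that normal tissue faithfully both times. The usual formula, length times width squared over two, then guessed the thickness.

Try some hypothetical arithmetic. A tumor grows from 25 to 500 cubic millimeters, which is twentyfold. If your first reading was 100, you report fivefold even with a perfect final measurement. And you used that same misleading number to decide who entered which group.

The remedy is to image before you allocate, and preferably afterward too. Use cone-beam CT with 0.2 millimeter voxels and no contrast. With five mice scanned together, it takes about as long as calipers.

How do you find a tumor that looks like muscle? Provided it stays on one side, you let symmetry find it. The computer picks out bone and teeth by threshold, sets the head straight and registers it to its own reflection. It subtracts the healthy side, filters the map of extra thickness and adds up the volume, correcting for any stretching of voxels.

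Next, check the work. View the overlays, rescan some animals after repositioning, and measure tumor-free cheeks blind both ways to learn what nothing looks like. Choose a fresh starting size above that imaging floor, and randomize within blocks of similar imaged volume. Calculate fold-change only from scan to scan, with baselines comfortably larger than rescan error.

The evidence here is narrow, and CT's absolute accuracy is unconfirmed. So keep plotting the difference between methods against size, and do not borrow a conversion factor.

What if you have no scanner? The reasoned, untested alternative is to randomize on a preset day, hide treatments and earlier readings from your technician, and compare later volumes or time to a large threshold. You exclude nobody for a small reading, and you give up fold-change.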